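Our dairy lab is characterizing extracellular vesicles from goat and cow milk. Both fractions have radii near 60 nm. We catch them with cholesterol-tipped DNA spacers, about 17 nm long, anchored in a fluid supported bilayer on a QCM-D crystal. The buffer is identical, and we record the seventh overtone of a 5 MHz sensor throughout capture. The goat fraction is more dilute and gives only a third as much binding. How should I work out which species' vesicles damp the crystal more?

Use a power law, because the familiar ΔD/|Δf| will favor your goat sample. Elevated vesicles disturb each other's flow even when far apart, and that ratio typically falls as |Δf|^−0.15. A third as much binding would inflate it by nearly a fifth. Zero-coverage intercepts inherit much the same error, as there is no plateau to extrapolate toward.

First, rezero both channels immediately before capture. Bin the binding phase, leaving out signals comparable to noise or drift.

Next, measure the slope of log ΔD against log |Δf| for each milk. About 0.85 is expected, but the evidence is thin for anchors that move in a fluid bilayer, so this check is essential for you.

If both plots are straight and parallel, adopt a single exponent β, keeping 0.85 if it fits. Compute ln a as the average of ln ΔD − β ln |Δf|, and verify that a is stable where the traces overlap. The species with the greater a damps more at a given frequency shift. If the plots are not parallel, simply compare ΔD at matching |Δf|.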